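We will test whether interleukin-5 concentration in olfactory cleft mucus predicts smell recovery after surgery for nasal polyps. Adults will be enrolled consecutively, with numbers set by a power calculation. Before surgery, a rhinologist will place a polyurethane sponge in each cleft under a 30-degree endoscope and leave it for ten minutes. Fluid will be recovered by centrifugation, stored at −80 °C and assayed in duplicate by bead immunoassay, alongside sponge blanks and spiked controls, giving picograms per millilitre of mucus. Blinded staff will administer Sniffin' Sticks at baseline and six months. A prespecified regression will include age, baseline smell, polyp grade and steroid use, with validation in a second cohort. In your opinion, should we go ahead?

What the sponge collects matters most to me, because polyps can narrow the cleft and contribute their own secretions. Patients with bulky disease may yield a somewhat different fluid from those with open clefts. Endoscopic placement limits that variation, however, and polyp grade is in the model. Some polyp-derived interleukin-5 would complicate a claim about the olfactory epithelium itself, but it would not invalidate a predictor collected the same way in future patients.

I next wonder whether concentrations are comparable between people. Lavage would introduce an unknown dilution, but centrifuging a sponge recovers mucus directly, so picograms per millilitre is a meaningful unit. Ten minutes of contact may provoke some watery secretion, although the fixed duration limits this, and I would expect it mainly to weaken an association. Normalizing to total protein would not obviously help, since plasma leakage rises with inflammation and would distort the denominator.

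Mucus also differs from the buffer used for assay standards, and polyurethane could retain some cytokine. The spiked controls are there to reveal poor recovery, and the blanks cover signal from the sponge. I see no particular reason to expect a large error that escapes both and also tracks recovery of smell.

Steroids can lower interleukin-5 and improve smell, while poor baseline scores leave more room for improvement. Both are handled in the prespecified regression. Differences in surgery and aftercare will add variation, but the second cohort tests whether the prediction survives it. Six months is a reasonable point for judging recovery, even though it precedes some recurrences.

I would go ahead as planned. I am reasonably confident that the design can show whether cleft interleukin-5 adds predictive information, and the main remaining risk is simply that it adds little beyond the clinical variables.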